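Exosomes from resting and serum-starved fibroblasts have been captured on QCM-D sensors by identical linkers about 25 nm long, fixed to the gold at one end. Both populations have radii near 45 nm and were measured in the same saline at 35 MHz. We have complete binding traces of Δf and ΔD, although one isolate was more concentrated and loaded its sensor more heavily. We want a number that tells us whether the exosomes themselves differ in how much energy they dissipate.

Begin with how each signal depends on the area coverage θ. Every captured exosome adds about the same frequency shift, so

|Δf| = kθ.

Dissipation does not add so simply. A particle suspended over the oscillating surface disturbs the flow around its neighbors, even when they are sparse. Approximately,

ΔD = cθ^0.85.

This exponent is a numerical description of the hydrodynamics rather than an exact law. It is best supported near 35 MHz, for radii of 25–100 nm, coverages of about 0.03–0.5 and gaps above roughly 10 nm.

Substituting θ = |Δf|/k eliminates the unknown coverage:

ΔD = a|Δf|^0.85, where a = c/k^0.85.

Thus a is independent of loading and is the number we need. In contrast, the conventional ratio is

R = ΔD/|Δf| = a|Δf|^−0.15,

which climbs about 40% whenever loading falls tenfold. Could we extrapolate it to zero, as we would for directly adsorbed particles? A tangent drawn at |Δf| = x has slope −0.15ax^−1.15 and hence intercept 1.15ax^−0.15. The intercept still contains x, so it reflects where we fitted and cannot describe an isolated exosome.

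To estimate a, take logarithms and call the exponent β:

ln ΔD = ln a + β ln |Δf|.

An additive offset would bend this line, so zero both channels just before capture, and normalize all frequencies alike. Keep the data from clearly above noise and drift to the plateau, binning them to balance their weight. Check that free slopes lie near 0.85, then impose that value, or a better-supported shared one. Averaging ln ΔD − β ln |Δf| gives ln a.

The model requires ΔD/|Δf|^β to be constant and a to survive refitting over a shared window, so test both. Unequal exponents give prefactors with different units, in which case compare ΔD at matched |Δf|. Otherwise, quote a with β, units and range. The population with the larger a is the more dissipative.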